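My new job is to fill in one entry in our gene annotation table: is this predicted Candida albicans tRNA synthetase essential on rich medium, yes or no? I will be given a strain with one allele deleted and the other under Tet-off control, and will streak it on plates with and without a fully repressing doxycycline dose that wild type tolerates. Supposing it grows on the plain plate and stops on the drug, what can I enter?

I should think about whether the plain plate is an adequate control. A strain built this way can be partly defective before repression, as the ARF2 strain is in size and hypha formation. If I were measuring how much the gene contributes to a trait, I would need wild type and a native-promoter add-back alongside it.

But the table only asks whether cells can grow without the gene. A hidden baseline defect cannot change that answer, and the dose spares wild type. I will use the two plates and enter "essential" if repression stops growth.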